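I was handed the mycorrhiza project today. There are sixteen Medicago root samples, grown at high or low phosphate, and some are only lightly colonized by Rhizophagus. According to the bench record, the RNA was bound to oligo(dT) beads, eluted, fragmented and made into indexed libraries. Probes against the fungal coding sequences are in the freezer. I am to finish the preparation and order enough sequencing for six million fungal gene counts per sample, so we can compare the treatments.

My first thought is whether these libraries need rebuilding. A scarce eukaryote captured straight from total RNA can bring along so much multimapping rRNA that only a fifth or so of its reads count. However, the oligo(dT) step means that these were already poly(A)-selected. I can capture them as they are.

I will count against the annotation used for the probes, since uncovered genes will mostly be missing. I will also confirm that the probes were screened against plant and fungal rRNA, and leave out gene models overlapping rRNA.

For depth, I divide the counts I want by the product of the fungal share of reads and the coding share of those. Guessing 0.5 and 0.45 gives about 27 million reads each, with extra needed for duplicates.

Experience with capture differs between groups, so the least colonized root goes first. I will map it to both genomes at once, keep multimappers, and check the fungal, coding, multimapping and rRNA shares. After adjusting depth, I will run the rest and subsample to see that gene detection plateaus.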